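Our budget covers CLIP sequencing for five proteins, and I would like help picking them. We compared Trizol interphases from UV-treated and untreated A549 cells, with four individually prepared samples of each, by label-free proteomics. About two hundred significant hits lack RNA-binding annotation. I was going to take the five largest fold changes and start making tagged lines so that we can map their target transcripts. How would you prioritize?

First repeat the capture with SILAC-labeled cells, pooling equal numbers of irradiated and unirradiated cells before Trizol touches them. Free protein reaches the interphase more readily when crosslinked complexes are present, so your largest fold changes could belong to proteins with no transcripts to map. A shared extraction puts that carryover into both isotope channels.

Next, calculate each protein's bound-to-free ratio as (UV intensity − control intensity)/(2 × control intensity). Do not apply this to your present table. Rank by both this ratio and abundance in the purified fraction, using established binders as landmarks. Set aside scarce proteins and ratios below 1, whatever their p-values.

Then test more than five leading candidates by immunoblot, loading equal RNase-treated and untreated portions of material that has seen no protease. Look for a stronger band at the expected mass after RNase. Run nucleolin, β-tubulin and no-UV controls, and verify digestion with an RNA stain.

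Make tagged lines for the best five that shift. The others may still bind, but they are riskier uses of your sequencing budget.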